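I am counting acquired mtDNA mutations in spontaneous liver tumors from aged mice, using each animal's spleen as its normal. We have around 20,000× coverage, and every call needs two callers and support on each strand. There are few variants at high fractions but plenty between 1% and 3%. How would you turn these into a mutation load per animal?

I would base the load on variants above 5%, since your low cluster may be inflated by systematic errors that neither depth nor those filters reliably remove.

Use the higher calls, pooled across mice, as your reference spectrum. Then chart substitution types by strand at 3–5%, 2–3% and 1–2%. Work downward, admitting a bin only if it resembles the reference, and stop when transversions, particularly T>G, climb or strand bias fades. Leave the rest unresolved. This default comes from limited human tumor data, which makes checking it in mice essential.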